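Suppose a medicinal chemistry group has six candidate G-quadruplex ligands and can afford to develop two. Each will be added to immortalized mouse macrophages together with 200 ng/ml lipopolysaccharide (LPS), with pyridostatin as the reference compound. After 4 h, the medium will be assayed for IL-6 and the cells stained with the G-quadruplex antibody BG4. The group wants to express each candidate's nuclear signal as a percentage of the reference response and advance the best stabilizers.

Base the ranking on cells that receive no LPS. In at least one immortalized mouse macrophage line, pyridostatin raises nuclear BG4 staining at 4 h, but simultaneous LPS removes essentially all of that increase, even though secretion of many cytokines is almost abolished. Staining only the IL-6 wells could therefore mean dividing every score by a reference response close to zero. Whether the candidates are similarly affected has to be tested.

First, choose doses by measuring viability with LPS present. In that line, pyridostatin alone is tolerated up to 100 µM for 4 h, whereas doses above 25 µM are toxic with 200 ng/ml LPS. Start the reference at 25 µM and find a tolerated dose for each candidate.

Second, set up matched vehicle, compound alone, LPS alone and compound plus LPS. Treat for 4 h, collect the medium, and stain with identical reagents and acquisition settings. Perform three independent experiments.

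Third, confirm that pyridostatin alone exceeds vehicle. If it does not, examine the stock, dose and staining before scoring anything.

Fourth, calculate a score within each experiment from the nuclear intensities of unstimulated cells:

Score = 100 × (candidate − its vehicle) / (pyridostatin − its vehicle).

This compares the responses at the doses tested.

Fifth, compare each combination with LPS alone. Where an increase persists, report that comparison directly. Where it appears only without LPS, present it as stabilization in unstimulated cells and show the flat combination beside it. That pattern is no reason to discard a compound as inactive.

Finally, tabulate IL-6 separately, because a good score shows neither that G-quadruplexes are stabilized during stimulation nor that they cause any cytokine loss. Advance the two tolerated candidates with the highest reproducible scores in unstimulated cells.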